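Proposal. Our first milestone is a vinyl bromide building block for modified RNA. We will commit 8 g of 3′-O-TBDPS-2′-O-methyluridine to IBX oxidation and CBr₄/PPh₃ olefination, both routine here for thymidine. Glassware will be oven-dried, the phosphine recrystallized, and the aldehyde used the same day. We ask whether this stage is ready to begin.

Review. The supporting experience comes from a ring with one fewer substituent. Adding one can alter which parts of a molecule touch, and if a newly formed reactive group finds an internal partner, clean reagents offer no defense.

In this substrate the methoxy group possibly steers the 5′-aldehyde toward the free uracil. The failure is reported even though its cause is unsettled: the sequence gives a very polar product and hardly any olefin. Most of the 8 g would be wasted.

Please add N3 benzoylation before starting. Tritylate the 5′-hydroxyl, which would otherwise be esterified, and treat with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine. Remove the trityl, then run your two reactions. Budget for about 35% from the tritylated compound, and keep the benzoyl until the oligonucleotide's final ammonia treatment.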